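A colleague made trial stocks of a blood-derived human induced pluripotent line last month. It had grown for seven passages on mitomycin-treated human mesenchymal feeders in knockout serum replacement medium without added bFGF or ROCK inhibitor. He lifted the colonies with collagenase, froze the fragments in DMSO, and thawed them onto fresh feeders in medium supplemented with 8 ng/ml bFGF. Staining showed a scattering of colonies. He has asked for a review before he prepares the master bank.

His choices are conventional, but two of them can cost colonies on these feeders. The first is keeping clumps. Isolated cells survive poorly, yet here they can give more colonies per vial, plausibly because there are so many more of them and cryoprotectant reaches them evenly. The second is adding bFGF, which suppresses single-cell recovery in this system, increasingly so at higher doses. Omitting it for just the first two days only partly helps.

He should revise the procedure as follows.

1. Begin with his adapted cultures, still without added bFGF.
2. Wash with PBS and apply 1 ml of Accutase per well of a six-well plate at 37°C until colonies come apart easily. Nine minutes is an unoptimized starting point.
3. Pipette gently into single cells and add about 4 ml of medium.
4. Strain, count, and centrifuge for five minutes at about 200 × g.
5. Freeze each well in one vial using his usual DMSO procedure.
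6. Thaw onto fresh mesenchymal feeders, with no added bFGF at any stage. A vial can cover up to twelve wells for counting.

The evidence is thin and promises no particular gain. It does not separate the enzyme's effect from that of aggregate size, or address EDTA harvesting or long-term cell quality. Before making the bank, he should therefore freeze matched wells both ways and thaw each into triplicate wells. At about day 12, he should count alkaline phosphatase-positive colonies with undifferentiated morphology. Dividing the mean by the fraction of a harvested well seeded per recovery well gives the yield to compare.

Finally, he should confirm pluripotency markers and karyotype, because single-cell handling can favor abnormal clones. He should not assume this advice holds for feeder-free cultures or for mouse feeders, where bFGF is needed to prevent differentiation.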